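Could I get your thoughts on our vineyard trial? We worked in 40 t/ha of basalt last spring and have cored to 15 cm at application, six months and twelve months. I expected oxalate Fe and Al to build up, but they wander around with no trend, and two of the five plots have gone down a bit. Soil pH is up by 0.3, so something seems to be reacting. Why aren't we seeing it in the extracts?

Most likely the change is too small to see. Your 40 t/ha is about 2% of the top 15 cm. If a few percent of it weathered in a year, that would release roughly 50 mg/kg each of Fe and Al, against a typical oxalate background of 1,000 mg/kg or more. Core-to-core variation easily hides that, so two plots drifting down is unsurprising.

Oxalate also attacks fresh basalt, particularly magnetite and some olivine and glass. Your baseline may therefore already include Fe that later weathers into new oxides, giving no net gain. The rock's own yield can also fall, probably as fines and freshly crushed surfaces dissolve, so a flat or lower value doesn't show that nothing formed. Season and extraction batch add further scatter.

To separate these, extract archived soils from all dates in one batch (pH 3, four hours, in the dark), with replicates, the basalt alone, and untreated soil spiked with 2% basalt. The spike shows the fresh rock's contribution, though you can't subtract it as a constant from later dates. The replicates show whether you could ever resolve 50 mg/kg.

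The pH rise is encouraging if untreated rows didn't share it, though a little calcite in the basalt could produce it, so check the rock's carbonate content.

For tracking weathering, I'd switch to exchangeable Ca and Mg plus pore-water alkalinity against untreated rows, compositing 15 to 20 cores per plot at a fixed distance from the vines. To see the new Fe and Al phases themselves, bury mesh bags of basalt and examine the grains by SEM.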